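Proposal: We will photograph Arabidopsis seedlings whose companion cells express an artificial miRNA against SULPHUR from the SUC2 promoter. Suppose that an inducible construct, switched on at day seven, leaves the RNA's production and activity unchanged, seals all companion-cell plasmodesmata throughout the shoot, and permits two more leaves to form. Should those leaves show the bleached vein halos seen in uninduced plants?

Review: Most readers will ask whether induction simply turns the reporter off, but you stipulate that the RNA is made and works as before.

You are blocking transport and scoring only its final effect, which can mislead when another path still delivers. Mutants short of secondary plasmodesmata, for instance, can keep their SUC2 halos, probably because RNA enters the phloem through primary channels and unloads in young leaves.

That detour needs an open passage from companion cell to sieve element, however, and your construct seals it with the rest. Local spread and phloem delivery will stop together. Expect halos to be lost in leaves formed after sealing. Keep the SUC2 reporter, and compare those leaves with their uninduced counterparts as planned.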